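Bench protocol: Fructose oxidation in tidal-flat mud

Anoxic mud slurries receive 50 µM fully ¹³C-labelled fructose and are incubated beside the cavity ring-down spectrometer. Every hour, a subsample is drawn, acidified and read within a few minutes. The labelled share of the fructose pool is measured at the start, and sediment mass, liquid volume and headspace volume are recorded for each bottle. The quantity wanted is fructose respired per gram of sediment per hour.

Subsamples that wait in storage with leftover label can gain ¹³CO₂, because even mercuric chloride may fail to stop metabolism. They need frozen partner aliquots to check labelled carbon against substrate loss. Here each subsample is acidified and read within minutes, so there is no storage period to guard against. Use the readings directly.

1. Mix the bottle and withdraw 3 ml just after adding the label, then hourly. Mixing keeps the samples representative. Replace the volume with nitrogen to maintain pressure and keep oxygen out.
2. Inject the sample into a nitrogen-flushed, gas-tight vial and add 50 µl of 20% phosphoric acid. This converts dissolved inorganic carbon (DIC) to CO₂.
3. Measure ¹²CO₂ and ¹³CO₂ against standards prepared in the same way, so that gas partitioning is the same in both. Note the exact sampling time.
4. Calculate excess ¹³C as E = [DIC] × (sample ¹³C atom fraction − natural atom fraction). This removes the ¹³C naturally present, so the first reading should be close to zero.
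5. Convert E to an amount per bottle, adding the labelled CO₂ in the headspace and that removed in earlier withdrawals. Leaving these out would understate production.
6. Regress the amounts against time over the linear part of the series, since the curve flattens as fructose runs low. Fit each bottle separately, because the bottle is the unit of replication.
7. Divide the slope by the labelled fraction of the fructose pool, since native fructose is respired too. Divide by six to convert carbon to fructose equivalents, and by sediment mass to account for dilution of the slurry.
8. Report the mean and spread across bottles, together with the incubation temperature and the interval between sampling and measurement, so that others can compare their rates with yours.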